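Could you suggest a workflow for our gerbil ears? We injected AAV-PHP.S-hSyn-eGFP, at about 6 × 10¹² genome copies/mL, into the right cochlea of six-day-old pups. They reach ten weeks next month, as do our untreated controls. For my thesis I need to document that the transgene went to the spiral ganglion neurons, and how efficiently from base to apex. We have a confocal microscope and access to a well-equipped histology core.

Plan on counting inner hair cells (IHCs) too. Under your conditions, expect most of them to express GFP, possibly as large a share as among the neurons, even though hSyn is a neuronal promoter. Standard thin mid-modiolar cryosections contain so few IHCs that this is easily overlooked, which makes step 2 the essential one.

1. Give both ears one hour in 3.7% formaldehyde, then a week in 0.12 M EDTA.
2. Orient the modiolus perpendicular to the cutting plane and take 220 µm vibratome sections (0.02 mm/s, 0.6 mm amplitude). From each turn, choose one showing a run of IHCs and the neurons innervating them.
3. Block with 16% goat serum and 0.6% Triton for two hours.
4. Stain at 4°C for 72 hours using 1:500 chicken anti-GFP, 1:200 guinea pig anti-parvalbumin and 1:500 rabbit anti-calretinin. Parvalbumin identifies the ganglion neurons, while calretinin marks IHCs and some neurons.
5. Allow 48 hours for secondary antibodies, then clear and mount, for instance in FOCM.
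6. Record 30 µm stacks at 40×, spaced at 1 µm in the ganglion and 3 µm in the row.
7. Count all cells and GFP-positive cells, per volume for neurons and per 100 µm for IHCs. Set the IHC threshold at mean non-neural background plus two standard deviations.

For each population, report survival (total density/control density), transduction among survivors (positive density/total density) and yield (positive density/control density). An ear injected this young can lose over half its neurons, so a high percentage can hide a modest yield. Use the untreated animals as controls, because vector can reach neurons in the left ear.

These expectations have a narrow basis, at a single titre, and high local dose is only a possible explanation. Let your counts confirm them, and add markers if you want to assess outer hair cells or glia.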